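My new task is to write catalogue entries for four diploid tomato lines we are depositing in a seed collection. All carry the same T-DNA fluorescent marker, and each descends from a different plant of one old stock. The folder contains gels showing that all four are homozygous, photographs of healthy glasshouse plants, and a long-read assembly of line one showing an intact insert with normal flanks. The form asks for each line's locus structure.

I could paste line one's description four times, but what supports the other three? The gels establish only an insertion and no empty site. If the old stock contained several arrangements of the neighbouring DNA, each founder could have passed on a different one, however rare crossovers are. Healthy glasshouse plants could still behave differently in someone else's conditions.

So I will record the founders and get long reads from each lot being deposited. Each gets its own locus assembly and a depth plot extending several hundred kilobases past both borders. After dividing by median genomic depth, I expect 1 for ordinary flanks, 1.5 if one homologue carries a duplication and 2 if both do. Split reads should reveal the joins and their orientation. Any variant then calls for breakpoint PCR on individuals from all four lots and the old stock.

The precedent is a single Arabidopsis locus, so these tomatoes may all match. Until I have looked, entries two to four will read "homozygous for the insertion, flanking structure undetermined".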